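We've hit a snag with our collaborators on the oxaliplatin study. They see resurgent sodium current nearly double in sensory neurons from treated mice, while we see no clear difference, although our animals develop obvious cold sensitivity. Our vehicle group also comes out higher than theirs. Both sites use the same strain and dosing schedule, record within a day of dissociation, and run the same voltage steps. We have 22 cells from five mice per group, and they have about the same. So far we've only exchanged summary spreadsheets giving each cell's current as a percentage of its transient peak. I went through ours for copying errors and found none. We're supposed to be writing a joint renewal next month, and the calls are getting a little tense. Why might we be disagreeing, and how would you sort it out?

I'd suspect the measurement first, especially the denominator. A poorly clamped transient peak reads low, inflating the percentage, which could raise your vehicle values and obscure an effect.

- Swap raw traces from ten cells per site and analyse them blind with one script, comparing resurgent pA/pF and transient peaks separately. If the gap disappears, agree on measurement windows and subtraction.
- If transients differ, compare series resistance and solutions, then use 80% compensation and reduced sodium for measuring the peak.
- If resurgent densities differ, compare cell diameters and the fraction with any resurgent current. It occurs mainly in larger neurons, so agree on a size range.
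- Match bath temperatures, since cooling enhances oxaliplatin's effect.

If that fails, have one person record at both sites. Analyse by mouse, as five per group may leave your estimates statistically compatible.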